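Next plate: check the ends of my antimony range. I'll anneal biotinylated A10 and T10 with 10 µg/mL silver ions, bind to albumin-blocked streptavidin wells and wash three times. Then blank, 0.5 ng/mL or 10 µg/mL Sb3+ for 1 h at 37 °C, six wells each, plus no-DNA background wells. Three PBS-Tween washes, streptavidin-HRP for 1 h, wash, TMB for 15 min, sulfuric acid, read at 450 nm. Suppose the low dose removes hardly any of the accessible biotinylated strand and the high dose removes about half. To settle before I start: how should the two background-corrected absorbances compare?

If I follow a biotinylated strand through this plate, it is captured, washed and then left warm for an hour, with or without antimony. Whatever is released leaves in the washes. Only accessible biotin that stays behind can recruit HRP, so losing strand means losing colour.

My main worry is that a short A/T pairing is fragile at 37 °C, and chloride in PBS competes for any silver stabilising it. The strand could therefore leave during the washes or the HRP hour. But my premise already has it surviving the low dose, and later losses should take a similar fraction from both sets of wells. That would shrink both signals while preserving their ratio, unless they approached the no-DNA background.

I also wonder whether antimony could inhibit HRP, but the enzyme arrives after three washes and should meet very little. Fifteen minutes in TMB could compress the difference if the brighter wells reach roughly 2 to 3 absorbance units, though nothing here suggests they must.

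I expect the 0.5 ng/mL wells to read close to the antimony-free blank, and the 10 µg/mL wells to give about half that background-corrected absorbance. If the low dose reads 1.0, for example, the high dose should read roughly 0.5.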